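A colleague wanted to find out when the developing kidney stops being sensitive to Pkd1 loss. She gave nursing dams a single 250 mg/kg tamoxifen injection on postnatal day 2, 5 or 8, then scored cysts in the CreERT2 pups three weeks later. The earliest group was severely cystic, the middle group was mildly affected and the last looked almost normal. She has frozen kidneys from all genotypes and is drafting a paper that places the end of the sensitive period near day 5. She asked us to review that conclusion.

A fixed tamoxifen dose delivered through milk can give very different deletion at different pup ages. For kidney Pkd1, measured deletion can be a quarter or so at day 2, under a tenth a few days later and around 1% in the second week. This is far steeper than growth predicts, and nobody knows why. Her healthier kidneys may simply contain fewer mutant cells.

She should first measure Pkd1 deletion for each injection day, since a Rosa26 reporter may not follow it. She needs several litters per day because disease varies strongly between litters. If her affected pups carry a rearranged null allele that distorts counts, she should use Cre-positive flox/+ littermates.

She can run duplex droplet digital PCR on about 100 ng DNA per 25 µL, alongside day 2 and uninduced controls. Dividing copies inside the floxed region by copies outside gives R, and wild-type DNA gives R0. Percent deletion is 200 × (1 − R/R0), with 100 replacing 200 for flox/flox animals.

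Undeleted samples will set her detection limit. Ratio scatter of 0.02-0.03 corresponds to 4-6 percentage points in heterozygotes. Values within it are upper bounds, and even those assume that no excised circles remain to be counted as intact alleles. Circle bias might differ with age, although that is untested.

Every age therefore also needs a calibrated assay for the recombined junction. For day 8 she should prepare for 1% or less, or at most about 170 deleted copies per 100 ng of heterozygous DNA, and combine wells to reach 100 positives.

Finally, she should pilot lower day 2 doses, allowing for saturation at high doses, to match the later groups' deletion. The evidence for the decline is limited to one allele and Cre line, so her own measurements must decide. The developmental claim should wait until phenotypes differ at comparable deletion.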